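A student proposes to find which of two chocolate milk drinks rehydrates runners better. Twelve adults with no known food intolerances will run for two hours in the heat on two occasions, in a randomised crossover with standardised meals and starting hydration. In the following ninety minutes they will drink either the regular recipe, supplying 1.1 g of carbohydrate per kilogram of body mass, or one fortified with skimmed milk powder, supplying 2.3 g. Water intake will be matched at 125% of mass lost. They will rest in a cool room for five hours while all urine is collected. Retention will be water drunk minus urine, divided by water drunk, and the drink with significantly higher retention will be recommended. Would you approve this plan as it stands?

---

Your calculation counts all water that does not appear as urine as retained, so consider how the fortified drink could reduce urine without rehydrating anyone better.

Differences between runners, meals or starting hydration are well handled by the standardised crossover. Continued sweating and breathing remove some water, but in a cool room those losses should be modest and similar on both visits. Matching the water itself also prevents the added powder from reducing the amount drunk.

The composition of that powder is harder to dismiss. From general knowledge, skimmed milk powder is about half lactose, and lactose is essentially all its carbohydrate. The additional 1.2 g per kilogram therefore means about 84 g of extra lactose for a 70 kg runner, on top of that in the regular milk, within ninety minutes. This is the lactose in roughly another 1.7 litres of milk. Having no known intolerance at everyday servings does not establish that someone can digest such a load, particularly after prolonged exercise in the heat.

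Undigested lactose holds water in the intestine and can cause diarrhoea, while the richer drink will also leave the stomach more slowly. Water that stays in the gut or leaves in stool cannot become urine, so your formula would score it as a success. The extra protein and salts could truly improve retention, but both explanations predict less urine. Weighing the runners would not settle it, because water in the gut weighs the same as absorbed water.

I cannot say how many runners would be affected, but the risk is substantial, and it favours one drink systematically. I would not approve the plan as written. Collect and weigh stools over the same period, subtracting their water from retention, and follow plasma volume using haemoglobin and haematocrit in a fixed posture to check that the water has reached the circulation. Recommend the fortified drink only if its advantage survives the stool correction and is supported by better recovery of plasma volume.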